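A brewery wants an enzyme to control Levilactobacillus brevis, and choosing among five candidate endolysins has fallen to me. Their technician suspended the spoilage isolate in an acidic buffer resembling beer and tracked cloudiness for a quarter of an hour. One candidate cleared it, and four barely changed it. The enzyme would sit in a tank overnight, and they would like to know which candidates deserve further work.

Fifteen minutes tells me which enzyme starts first, but the tank allows all night. Endolysin curves are often S-shaped, and an unfavorable pH may prolong the flat opening, perhaps because wall damage has to build up. Those four could still clear the suspension.

I'll repeat the comparison for three hours or more, continuing until the declines level off. I don't know that these enzymes have long lags, and only watching will settle it. Each gets the same concentration, cells near OD 0.6, minute-by-minute readings and a shake every five minutes. Untreated cells in the acidic buffer will supply the correction for background clearing.

The model is OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], falling from plateau A1 to plateau A2 around time t0 with width τ. The brewery gets both the lag, t0 − 2τ, and the peak rate, (A1 − A2)/(4τ), since a delay may matter little overnight. Before rejecting any candidate, I'll also plate treated and untreated cells at one and three hours.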